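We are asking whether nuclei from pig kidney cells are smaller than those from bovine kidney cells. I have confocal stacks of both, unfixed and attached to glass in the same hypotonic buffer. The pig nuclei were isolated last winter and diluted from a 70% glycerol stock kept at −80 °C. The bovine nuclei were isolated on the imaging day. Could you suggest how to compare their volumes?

Each stack records a size shaped by both biology and handling. Storage like yours can leave nuclei at less than half their fresh volume despite dilution, which could masquerade as a species difference. Image fresh pig nuclei, or store bovine nuclei identically, and compare only matching groups. Measure width and height separately, since height may fall more. The effect is not established for pig nuclei, so avoid a borrowed correction. To gauge it, divide one isolation and image at least 20 fresh and 20 thawed nuclei at your normal delay after dilution.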